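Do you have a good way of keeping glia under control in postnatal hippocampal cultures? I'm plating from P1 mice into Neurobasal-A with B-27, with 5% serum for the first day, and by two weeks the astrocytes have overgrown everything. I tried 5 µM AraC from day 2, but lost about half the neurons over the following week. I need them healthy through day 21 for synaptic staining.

I'd drop the AraC to 1 µM and add it later, around day 3 or 4, once astrocytes cover about half to two thirds of the glass. Prolonged 5 µM AraC is toxic to neurons, and starting early also deprives them of the astrocytes that support survival and synapse formation.

For the next prep, I'd do the following:

- Plate about 50,000 to 75,000 cells per well of a 24-well plate, on poly-D-lysine coated coverslips.
- Switch to serum-free Neurobasal-A with 2% B-27 and 0.5 mM GlutaMAX after two to four hours, since serum encourages glial growth.
- Add AraC once, in a half-medium change, using 2 µM for a final 1 µM.
- Change half the medium 48 hours later, then a third to a half weekly, without further drug. Avoid full changes, which strip out conditioning factors and can kill older neurons.
- Fill spare wells with sterile water, because evaporation over three weeks raises osmolarity.

The best dose varies between preps, so compare 0, 0.5, 1 and 2 µM in sister wells. Stain for MAP2 and GFAP at days 14 and 21, and take the lowest dose that leaves smooth, unbeaded dendrites over a flat astrocyte layer. A monolayer is fine for confocal imaging of puncta. If untreated wells lose neurons too, look at the dissociation, feeding and B-27 lot.

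If every effective AraC dose costs you neurons, use FUdR with uridine, about 10 µM each on the same schedule, which is often better tolerated. CultureOne supplement is another option if you'd rather avoid conventional antimitotics, though adding it at plating can leave very few astrocytes.

If you need sparse neurons on nearly glia-free glass, use a Banker culture, with coverslips inverted on wax feet over an astrocyte feeder. It gives the cleanest synaptic staining, but you'll need to start the feeders about two weeks ahead.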